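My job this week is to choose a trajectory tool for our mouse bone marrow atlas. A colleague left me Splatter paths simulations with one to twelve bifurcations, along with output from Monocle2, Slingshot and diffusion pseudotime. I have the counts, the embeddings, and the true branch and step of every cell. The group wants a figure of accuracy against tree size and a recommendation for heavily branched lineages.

Before ranking anything, I must check that the counts still trace the labelled trees. Splatter never forces a new branch away from older ones, so added forks bring more short-circuits between non-adjacent segments. Monocle2 can suffer badly from these while diffusion-map methods hold up, and the requested figure would blame branching for the difference.

For each dataset, I will calculate the fraction of nearest-neighbour edges linking branches with no common branchpoint, both in normalized expression and in every embedding. This measure is unvalidated, so I will also look at plots coloured by true branch. Overlap throughout points to the simulation. Overlap in a single embedding points to that embedding, which may need more dimensions.

Plotting the fraction against fork count will show where short-circuits stop being rare. Only the levels below that go in the main figure, and the rest get a separate panel. Then I will rerun everything on PROSSTT trees, screened identically, with cells per branch fixed. A tool gets my recommendation only if it leads on well-separated trees from both sources.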